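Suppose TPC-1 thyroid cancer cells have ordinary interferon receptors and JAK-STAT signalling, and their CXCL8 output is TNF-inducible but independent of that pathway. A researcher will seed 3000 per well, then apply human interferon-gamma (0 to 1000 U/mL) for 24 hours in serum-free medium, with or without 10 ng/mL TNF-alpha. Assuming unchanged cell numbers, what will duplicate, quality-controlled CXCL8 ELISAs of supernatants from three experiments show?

Your ELISA measures the CXCL8 that accumulates in the medium over 24 hours. TNF-alpha drives its production mainly through NF-κB and MAP kinases, whereas interferon-gamma acts mainly through JAK1, JAK2 and STAT1. If CXCL8 output is independent of that pathway and cell numbers are unchanged, interferon has no obvious route to alter the reading.

An ineffective interferon treatment would also give a flat curve, so it is fair to ask whether the cells would respond at all. However, you have specified normal receptors and signalling, the cytokine is from the right species, and 1000 U/mL for 24 hours is ample. Signalling does not require serum. The stock would have to lose nearly all its activity for the whole range to fail, which is unlikely. Measuring CXCL10 in the same supernatants would document the response, since CXCL8 alone cannot show it.

The assay could also hide a change if TNF-treated samples saturated it or basal samples fell below detection. With 3000 cells, basal concentrations may be modest, but CXCL8 ELISAs are sensitive, and appropriate dilution within a quality-controlled standard curve deals with saturation. Neither is a good reason to expect a misleading result.

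You should see two essentially flat lines across 0 to 1000 U/mL interferon-gamma, a lower one for basal secretion and a clearly higher one with 10 ng/mL TNF-alpha. The fold induction by TNF should be about the same at every interferon dose, with only experimental scatter and no dose-dependent suppression or enhancement. That is the expected behaviour of cells that respond to interferon-gamma but whose CXCL8 is not under its control.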